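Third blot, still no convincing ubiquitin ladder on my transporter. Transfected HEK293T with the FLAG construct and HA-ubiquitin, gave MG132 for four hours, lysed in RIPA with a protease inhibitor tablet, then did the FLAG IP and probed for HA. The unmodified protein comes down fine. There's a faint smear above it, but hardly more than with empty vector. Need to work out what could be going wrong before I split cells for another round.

My best bet is deubiquitination during lysis, which standard tablets don't prevent. In order, I'd address these:

- Protect the chains with fresh 20 mM N-ethylmaleimide in the lysis and wash buffers.
- If you boil samples, elute at 37°C for 30 minutes instead, since transporters aggregate. Signal in the wells is the clue.
- Surface transporters often go to lysosomes, so compare MG132 with four hours of 100 nM bafilomycin A1.

Before splitting, blot leftover input for HA. A weak smear suggests poor HA-ubiquitin expression or chain loss, while a strong one favors the last two causes.

If background persists, lyse in 1% SDS and dilute tenfold into Triton buffer before the IP. Success will probably be a stronger smear rather than discrete rungs.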